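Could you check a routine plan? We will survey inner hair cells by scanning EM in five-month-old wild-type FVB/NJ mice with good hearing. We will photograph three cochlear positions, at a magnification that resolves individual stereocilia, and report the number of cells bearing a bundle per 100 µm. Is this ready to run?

Counting from surface pictures always makes me ask whether something else could pass for the target. When the criterion is a simple shape, strays get included, much as stained blobs are mistaken for viable grains in automated pollen counts.

At your animals' age there is a candidate. The cuticular plate of a healthy FVB/NJ inner hair cell can enlarge and form a small knob by about four months, and a survey of swelling could record that as injury.

For that error to occur, though, the plate's contour has to enter the score, and in yours it doesn't. You will identify each bundle by its rows of resolved stereocilia, which a knob cannot imitate. A cell with a bundle counts once whether its plate is flat or bulging. Go ahead with the three positions and report bundle-bearing cells as planned.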